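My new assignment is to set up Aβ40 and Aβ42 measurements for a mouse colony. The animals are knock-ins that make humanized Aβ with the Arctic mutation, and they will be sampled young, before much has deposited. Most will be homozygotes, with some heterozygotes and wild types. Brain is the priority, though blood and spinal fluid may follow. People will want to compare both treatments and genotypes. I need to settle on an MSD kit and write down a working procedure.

I have two questions to keep apart: which kit can see so little peptide, and whether its numbers are true.

On paper, 6E10 answers the first, because the mutation spares its epitope and hits that of 4G8. But a map says nothing about how much binding remains, how noisy the assay is or which forms are exposed in an extract. For young homozygous Arctic brain, the reported advantage actually belongs to 4G8. It also recognizes mouse Aβ, which I need for wild types. With funds for one kit, I'll start there. As this is one group's assertion with no margin attached, I would rather get both and check.

For that check I need real tissue, since pure peptide won't reproduce what is in a brain. I'll make Tris-buffered saline homogenates, centrifuge them at 100,000 g for an hour, and leave the pellets in 5 M guanidine for three hours. Both kits get aliquots of the same pools.

My first wells will hold soluble extract neat and guanidine extract at 1:20, with plasma at 1:4 and spinal fluid near 1:25 when they arrive. I'll dilute onward from there. The standards must track the guanidine, starting at 250 mM. Whichever kit quantifies the most dilute extract, with sound linearity and spike recovery, gets the job. Aβ40 and Aβ42 each need their own verdict.

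As for the second question, the winner could still read Arctic peptide low. I'll always list Aβ42/Aβ40 with the concentrations, because (f × Aβ42)/(f × Aβ40) loses any common detection factor f. Treated-to-control ratios in homozygotes should lose it too. Heterozygotes blend mouse and mutant peptides, so I can't count on that for them. Absolute genotype comparisons will wait for synthetic standards matching each peptide.

A different age, mutation, extraction or instrument means comparing again, and none of this chooses my antibody for Westerns or histology.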